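At 60 °C, on a hydrophilic interaction column, two shell proteins of a gene therapy vector emerge so close together that their peaks overlap. Software credits part of the first to the second, and can reverse which seems more abundant. Repeat injections agree beautifully, because each makes the same mistake.

Guanine-rich DNA sets a similar trap. One strand, folded with a particular arrangement of loops, can move through a gel as slowly as several strands bound together. Call every slow band a multimer and you overcount strands. In both cases, distinct molecules arrive at one place and receive one label.

Keep that in mind as we turn to brewing yeasts.

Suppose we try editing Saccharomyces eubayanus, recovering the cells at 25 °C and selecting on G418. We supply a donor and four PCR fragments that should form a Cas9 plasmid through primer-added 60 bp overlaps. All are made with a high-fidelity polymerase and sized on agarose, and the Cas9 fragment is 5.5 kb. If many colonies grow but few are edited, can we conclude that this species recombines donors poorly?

Our shared place is the 5.5 kb band, and our label is "complete cassette". Molecules missing an overlap would be credited to it, so we would overestimate the usable DNA. Cells might close a plasmid without Cas9, and we would fault the species for a defect in our PCR. The chromatographer can cool the column, but no routine gel will resolve our 1% difference.

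In baker's yeast, limited evidence points to incomplete ends on long amplicons as a greater obstacle than point mutations. Here it is a suspicion to check before concluding anything. Re-amplify each purified, diluted fragment using 20-mers at its extreme ends, with a no-template control and an assembled plasmid. Intact ends should give a product, though a pass shows only that some molecules have them. If a fragment fails and the plasmid passes, remake it with another polymerase, such as PrimeSTAR GXL, even at some cost in fidelity. Then retest it and measure editing again.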